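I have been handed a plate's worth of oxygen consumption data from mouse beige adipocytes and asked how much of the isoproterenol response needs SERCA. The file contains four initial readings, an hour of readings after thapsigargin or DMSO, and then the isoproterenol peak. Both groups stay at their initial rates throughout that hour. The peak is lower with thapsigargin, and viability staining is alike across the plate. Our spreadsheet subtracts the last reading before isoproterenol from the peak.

My first question is what that subtraction removes. It misleads when an inhibitor raises resting respiration, because the treated cells then start higher and show a smaller increment even if they reach the same peak. In that event I would have to measure from the readings taken before the drug.

Here I have those readings, and an hour of thapsigargin left the rate where it began. The pre-drug and post-drug baselines are the same number, so either gives the same answer. The smaller increment comes from a lower peak, and I can use the spreadsheet as it stands.

I will take peak minus the last pre-isoproterenol reading for each well, average within groups, and report 1 − (thapsigargin increment / DMSO increment) as the sensitive fraction. The full traces will go beside it.

The viability stain argues against cell death as the explanation, so I will describe the result as consistent with a SERCA contribution in these cells. It rests on one drug and one plate, and a firmer claim would need repeats and SERCA2 knockdown.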